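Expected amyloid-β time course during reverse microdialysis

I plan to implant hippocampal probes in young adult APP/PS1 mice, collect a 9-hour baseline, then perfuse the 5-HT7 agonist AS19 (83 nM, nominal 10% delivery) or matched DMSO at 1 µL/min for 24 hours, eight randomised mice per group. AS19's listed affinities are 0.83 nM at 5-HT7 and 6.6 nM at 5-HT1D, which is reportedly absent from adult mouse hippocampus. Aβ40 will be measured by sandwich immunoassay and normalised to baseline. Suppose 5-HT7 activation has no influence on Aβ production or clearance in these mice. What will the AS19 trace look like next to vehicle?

Your immunoassay reports the Aβ40 that crosses the probe, so it follows both interstitial concentration and probe recovery. Sleep-wake rhythms, settling after implantation and gradual membrane fouling can all move it away from a 9-hour baseline. With matched timing and DMSO, those changes should affect both groups alike.

With 5-HT7 irrelevant, AS19 would need another route to separate the traces. Nominal delivery gives roughly 8 nM near the probe, enough to occupy about 90% of 5-HT7 and a little over half of any 5-HT1D receptors. That overlap would matter if 5-HT1D were appreciably present and coupled to Aβ, but its reported absence makes this unlikely. A trace amount on incoming terminals would have to exert a disproportionate effect, and such local dosing should deliver very little to distant regions. Direct interference with the assay is also implausible, since a small molecule at 83 nM or less has no evident reason to disrupt antibody binding or peptide recovery.

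Expect the AS19 trace to overlap vehicle throughout the 24 hours, within experimental scatter. Both should stay around 100% of baseline, allowing for shared daily fluctuation or drift, with no sustained drug-specific fall or rise.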